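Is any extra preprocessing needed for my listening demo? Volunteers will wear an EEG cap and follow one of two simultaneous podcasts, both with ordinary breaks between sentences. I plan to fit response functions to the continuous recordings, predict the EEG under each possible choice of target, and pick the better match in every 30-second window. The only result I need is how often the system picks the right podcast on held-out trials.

Most people would start by fitting the whole recording, and that is right here. Sentence breaks cause trouble when you want to attribute an attention effect to the brainstem. They evoke attention-dependent cortical responses that deconvolution smears across zero lag, so for that question you would zero the EEG during either talker's long pauses.

You only need to identify the attended podcast. Any response that changes with attention is useful signal, wherever in the brain it arises, and zeroing would discard some of it. Keep the pauses, fit your models and report held-out accuracy.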